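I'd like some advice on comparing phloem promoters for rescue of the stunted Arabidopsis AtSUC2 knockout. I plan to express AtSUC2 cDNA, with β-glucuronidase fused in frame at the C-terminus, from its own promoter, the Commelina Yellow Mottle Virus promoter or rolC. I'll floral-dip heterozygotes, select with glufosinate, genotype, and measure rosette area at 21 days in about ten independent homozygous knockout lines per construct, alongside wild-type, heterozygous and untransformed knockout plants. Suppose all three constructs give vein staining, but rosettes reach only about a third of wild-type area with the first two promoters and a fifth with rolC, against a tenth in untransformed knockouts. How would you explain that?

The most informative plants are your native-promoter lines. That promoter should put AtSUC2 in the right companion cells, and heterozygotes normally grow much like wild type, so even moderate expression of a functional transporter should give nearly full rescue. Reaching only a third points to something shared by the constructs.

My main suspect is the fusion. AtSUC2 is a multipass membrane protein that must fold, leave the endoplasmic reticulum and work in the plasma membrane. You are attaching a roughly 68 kDa enzyme that assembles into tetramers, which could readily hinder trafficking or transport. Blue veins show that active glucuronidase is being made there, but they say nothing about whether the attached transporter works.

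Weak expression from insertion sites or an intronless cDNA is another possibility. Position effects should scatter ten independent lines, with some approaching full rescue, so they explain a common ceiling poorly. Missing introns could lower expression, but the drop would need to go well beyond the halving that heterozygotes tolerate.

I would read this as partial rescue by an impaired AtSUC2 fusion, and would not conclude that these promoters are inadequate. The poorer rolC result probably reflects weaker or less complete expression in the loading phloem, a difference that a handicapped transporter may exaggerate. Repeat the comparison with untagged AtSUC2 cDNA, using separate promoter-GUS lines for staining. I would expect near-wild-type growth with the native and viral promoters, and improved rescue with rolC. If the untagged native construct also falls short, test a genomic version.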